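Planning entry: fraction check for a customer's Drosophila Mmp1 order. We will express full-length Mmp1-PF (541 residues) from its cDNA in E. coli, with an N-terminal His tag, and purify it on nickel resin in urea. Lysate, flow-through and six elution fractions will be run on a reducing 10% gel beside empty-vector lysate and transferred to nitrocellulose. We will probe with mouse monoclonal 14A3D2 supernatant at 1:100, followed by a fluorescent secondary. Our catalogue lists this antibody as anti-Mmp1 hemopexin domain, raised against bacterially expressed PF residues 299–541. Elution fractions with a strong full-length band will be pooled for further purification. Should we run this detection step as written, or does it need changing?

The first requirement is that the expressed protein contain what the antibody recognises. Mmp1 has splice forms with different C-terminal ends, so an isoform mismatch would be a fair objection to some constructs. Here the immunogen is PF residues 299–541 and the product is all 541 residues of PF, so the entire immunogen is present. Both are made in bacteria, which also removes any concern that recognition depends on a fly-specific modification.

The protein then passes through lysis and nickel binding in urea. Its native signal sequence could in principle be processed, taking the N-terminal tag with it, but that material would appear in the flow-through, which is being blotted with an antibody that does not need the tag. Urea also suppresses the enzyme's own proteolytic activity. Fragments retaining the tag but lacking the hemopexin region could co-elute unseen, yet this check is meant to locate full-length product for further purification, and it makes no claim about purity.

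On the gel, the protein is reduced and unfolded. An antibody that required the folded hemopexin domain would suffer, but nothing stated suggests that, and a bacterially expressed immunogen makes recognition of denatured protein plausible. The lysate lane would show a detection failure before any fraction was wrongly judged empty. Urea is compatible with SDS electrophoresis, and a product of roughly 60 kDa resolves well at 10% and transfers readily to nitrocellulose.

At probing, 1:100 is an ordinary dilution for hybridoma supernatant, particularly against an abundant recombinant target. The empty-vector lysate identifies bacterial cross-reactions, while size separates intact product from substantial breakdown. Even saturation of the strongest bands would hardly alter which fractions are chosen.

Run the detection step as written and pool the fractions with a strong full-length band. The antibody matches the construct and the controls suit the decision, so I am confident no change is needed.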